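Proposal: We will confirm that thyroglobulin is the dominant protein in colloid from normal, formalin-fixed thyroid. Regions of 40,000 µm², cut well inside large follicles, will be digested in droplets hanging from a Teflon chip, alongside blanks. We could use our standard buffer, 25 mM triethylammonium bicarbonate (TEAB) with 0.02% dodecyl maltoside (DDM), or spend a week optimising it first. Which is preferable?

Review: Contamination by the lining cells should be slight, given where you will cut.

Your buffer includes a safeguard designed for plastic vessels, and such measures can cost more than they save elsewhere. In hanging droplets, DDM can shorten the protein list, for unknown reasons. Reports are mixed, so for a future deep survey, start with 13 µL of plain 25 mM TEAB and check whether adding DDM hurts.

To mislead you, though, that loss would have to affect a protein on which your answer rests. Thyroglobulin makes up most of normal colloid protein, and losing marginal identifications cannot displace it from first place. Use the standard buffer, DDM included, and save the week.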